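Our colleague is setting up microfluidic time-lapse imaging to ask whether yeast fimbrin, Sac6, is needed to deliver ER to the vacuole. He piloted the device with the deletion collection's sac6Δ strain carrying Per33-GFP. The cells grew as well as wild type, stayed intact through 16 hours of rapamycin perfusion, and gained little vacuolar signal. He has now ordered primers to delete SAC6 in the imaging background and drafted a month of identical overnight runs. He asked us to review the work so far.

The pilot shows that the device works, but it cannot tell him whether a new knockout will survive. Fimbrin is important for actin-patch function, and its loss usually brings growth defects, especially at high temperature. Such a vigorous collection strain may carry a suppressor that restores fitness while leaving delivery impaired. He should expect a sicker remake whose overnight movies may mostly record death. Loading more chambers would not separate failed delivery from dying.

We recommend first spotting the collection strain, its parent and fresh knockouts at permissive and high temperatures, including a knockout made in that parent. Temperature sensitivity confined to the fresh strains would point to suppression, though only indirectly. He should then stain fresh cells for viability early and late in perfusion. The expectation of death rests on qualitative evidence from other patch defects, and good survival would justify his original schedule.

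Meanwhile, he should plan around acute depletion and short movies. He can tag Sac6 with an auxin-inducible degron, perfuse 250 µM auxin for 90 minutes, and then add 200 ng/mL rapamycin, verifying depletion in a parallel culture. Using 250 µM CK-666 in place of auxin would test Arp2/3 dependence. Other chambers should receive vehicle, or hold untagged cells given auxin.

Even acute treatment may be lethal by morning, and Per33-GFP turns over too slowly for a short run. He should therefore image Atg11 and Atg40 at zero and three hours and calculate the percentage of Atg11 puncta coinciding with Atg40. This normally about triples, and a defect flattens the increase.

Because that measures only an early event, degradation should be tested at 16 hours in a milder pathway mutant such as myo5Δ, as free GFP divided by free plus fused GFP, relative to wild type. Normal GFP-Atg8 cleavage would then exclude a general autophagy failure.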